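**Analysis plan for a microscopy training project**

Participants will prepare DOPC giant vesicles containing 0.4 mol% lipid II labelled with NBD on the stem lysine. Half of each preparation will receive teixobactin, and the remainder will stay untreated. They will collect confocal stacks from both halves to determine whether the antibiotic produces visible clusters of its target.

The lysine probe will be used as supplied. It is known to miss clustering by plectasin, for which tail labelling and dye-free confirmation are needed, and a negative with an unfamiliar ligand would warrant the same follow-up. Here the ligand is teixobactin, whose assembly is independently established and shows up with this very probe. No custom synthesis is required. Participants will image both halves at identical settings, score each vesicle for bright patches, and report treatment-dependent patches as clustering.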